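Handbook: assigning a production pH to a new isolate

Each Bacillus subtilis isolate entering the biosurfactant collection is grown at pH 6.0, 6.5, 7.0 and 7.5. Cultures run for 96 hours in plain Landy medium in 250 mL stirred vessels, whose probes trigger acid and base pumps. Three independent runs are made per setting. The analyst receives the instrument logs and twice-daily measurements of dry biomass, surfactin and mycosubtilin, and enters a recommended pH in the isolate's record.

1. Confirm how pH was maintained. In buffered shake flasks, 100 mM MES can depress lipopeptide output in at least some B. subtilis, making acidic conditions look poor and MOPS alone the safer choice. These vessels use automatic titration and contain neither compound, so compare the settings directly and leave the medium as it is.

2. Read the instrument logs. A culture represents its assigned pH only if the pumps held it there, with temperature and aeration comparable to the other vessels.

3. Plot both products against time. Surfactin may build up late and mycosubtilin may fall after peaking, so the final sample need not be the best.

4. Compare peak titers across settings by analysis of variance, counting each independent run as one replicate. Successive samples from a vessel are not independent.

5. Calculate product formed per gram of dry biomass per hour, along with the product ratio. These distinguish better growth from better synthesis and show the composition of the harvest.

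6. Record the best pH with its harvest time, because users need both to reproduce the result.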